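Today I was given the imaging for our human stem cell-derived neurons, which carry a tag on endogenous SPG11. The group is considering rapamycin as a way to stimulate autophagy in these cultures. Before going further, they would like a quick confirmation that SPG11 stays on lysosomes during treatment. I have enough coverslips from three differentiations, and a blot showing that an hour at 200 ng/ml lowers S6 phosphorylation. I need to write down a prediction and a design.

My first thought was that nothing should move, since SPG11 recruitment depends on the Rags and rapamycin acts downstream. But that ignores where the kinase ends up. Activity will be down, the Rags should remain in their fed state, and mTORC1 can be stuck on lysosomes, perhaps blocking access. In HeLa cells, mTOR inhibitors strip this complex from lysosomes within an hour, while starvation, which releases mTORC1, recruits it.

So I predict a drop below untreated levels. For neurons that is an extrapolation, and I have to test it.

I will give vehicle, starvation, rapamycin or 250 nM Torin1 for an hour, then stain the tag, LAMP1 and mTOR. The mTOR channel will reveal trapping, which my blot cannot. An hour of 100 nM wortmannin will show whether basal puncta stand far enough above background for me to see them go.

Using a fixed threshold and keeping zeros, I will divide mean puncta per soma by the vehicle mean in each differentiation. A drop would not prove competition, and longer dosing will need its own experiment.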